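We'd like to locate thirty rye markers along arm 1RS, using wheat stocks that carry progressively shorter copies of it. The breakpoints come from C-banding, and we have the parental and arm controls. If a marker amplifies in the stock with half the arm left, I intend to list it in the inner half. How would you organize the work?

Calling position from one positive stock assumes that everything beyond its break is gone, which banding cannot guarantee. Chinese Spring wheat 4AL-13 retains sequence from near the tip, and microscope estimates misorder several other breakpoints on that arm. How often this affects rye isn't established, so treat your single-stock calls as provisional.

Run every stock alongside the controls, and order the breaks so that the marker sets nest. Then list a marker as proximal only when your half-arm stock and all those broken farther out retain it.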